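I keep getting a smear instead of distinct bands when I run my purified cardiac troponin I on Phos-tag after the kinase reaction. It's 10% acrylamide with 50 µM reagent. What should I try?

I'd clean up the sample first. Phos-tag is sensitive to salt, EDTA, EGTA, phosphate and ATP, and troponin I is often stored in high salt. Precipitate the finished reaction with 10 to 20% TCA, wash twice with cold acetone, and dissolve the barely dry pellet in fresh, EDTA-free sample buffer. Load about 0.5 to 1 µg for Coomassie. Leave out prestained markers, which distort nearby lanes, and fill empty wells with sample buffer.

To find the cause in one go, run untreated protein, a mock reaction without kinase, and the full reaction before and after cleanup, on both Phos-tag and ordinary gels. If the mock smears but the cleaned reaction is sharp, it was the reaction mixture.

Smearing on the ordinary gel too points to aggregation or proteolysis, and isolated cardiac troponin I is prone to both. For material trailing upwards, spin the stock before use, keep about 0.3 M salt in the reaction if your kinase tolerates it, and use fresh 100 mM DTT in the sample buffer. For material below the main band, add EDTA-free protease inhibitors and shorten the incubation.

If only the kinase-treated protein smears, and only on Phos-tag, you probably have unresolved phosphoforms, which lambda phosphatase should collapse to one band. Sample at 0, 5, 15, 30 and 60 minutes. PKA should give mainly mono- and bisphosphorylated protein at Ser23 and Ser24, but excess enzyme, or PKC, can add more sites.

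If even clean, untreated protein smears only on Phos-tag, suspect the gel. Your 10% and 50 µM are reasonable, but cast it fresh with 100 µM MnCl2 and run it slowly and cool. The best fallback is zinc Phos-tag in a neutral Bis-Tris gel with MOPS running buffer, which often resolves better.

If you blot, wash the gel twice for 10 minutes in transfer buffer with 10 mM EDTA, then once without, or the phosphorylated forms will transfer poorly.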